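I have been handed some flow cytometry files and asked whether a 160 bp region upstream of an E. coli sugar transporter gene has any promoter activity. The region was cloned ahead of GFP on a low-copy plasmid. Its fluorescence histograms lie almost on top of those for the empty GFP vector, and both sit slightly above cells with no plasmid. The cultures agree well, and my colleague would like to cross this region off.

First I need another plasmid, carrying the same 160 bp with its promoter disabled by a point mutation. The empty vector has its own background expression, which an insert can lower by blocking read-through or changing the message's stability or translation. A weak promoter could make up the loss and give these very histograms. Collecting more events or cultures would never reveal that.

I will locate candidate −10 elements on both strands, ideally from mapped starts. For each sigma-70 candidate facing GFP, I will change the adenine at −11 to thymine, preserving length, junctions and regulator sites. If there are several, I need single mutants too, but the version lacking them all supplies my zero.

Then I will run the intact, mutant and empty plasmids together in one host and medium, taking one fluorescence value per independent culture. Activity is the intact mean minus the fully disabled mean. A reproducible drop on mutation counts as activity, wherever the empty vector falls.

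For today, the region stays on our list as unresolved.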